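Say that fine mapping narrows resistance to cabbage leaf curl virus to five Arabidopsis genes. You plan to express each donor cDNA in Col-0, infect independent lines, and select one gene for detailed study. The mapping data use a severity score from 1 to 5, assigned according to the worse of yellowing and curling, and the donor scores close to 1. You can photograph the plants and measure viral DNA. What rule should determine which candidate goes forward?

Start from how the score is made. Let Y be yellowing and C be curling, each graded 1 for absent, 2 for very mild, 3 for established in at least two leaves, 4 for more widespread and 5 for severe almost throughout. The mapping score is S = max(Y, C).

If Y and C move together, S follows both. But S can never fall below C. When C stays at 3, lowering Y from 3 to 1 leaves S unchanged. A single resistance transgene can behave like this, strongly reducing yellowing and viral DNA while barely altering curling. Requiring the donor's S could therefore eliminate the right gene.

Since S cannot be turned back into Y and C, record both. Whether your candidates split them is unknown, so compare them in the first infection, and return to S only if they agree.

The question is what each gene adds to Col-0, which makes infected empty-vector plants the reference. Grow about ten plants per independent line at 20°C with 8-hour days, and include mocks to reveal curling caused by the transgene. Test Y and C against the reference by Mann–Whitney at days 10, 14 and 28, because small curling differences can be brief and protection against yellowing weakens later.

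Appearance alone cannot distinguish resistance from tolerance. Quantify viral DNA in young leaves and apices at days 8 and 14 by qPCR against a plasmid standard curve, in copies per picogram of total DNA. Then calculate F = control load / line load. A reduced symptom with F clearly above 1 supports partial resistance, whereas F near 1 suggests tolerance.

Confirm protection by bombardment if you inoculated with Agrobacterium, to exclude blocked delivery. Before eliminating a candidate, check its splice isoform and protein accumulation.

Take forward the gene whose independent lines have less virus and a lower Y or C than controls, even if they remain sicker than the donor.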